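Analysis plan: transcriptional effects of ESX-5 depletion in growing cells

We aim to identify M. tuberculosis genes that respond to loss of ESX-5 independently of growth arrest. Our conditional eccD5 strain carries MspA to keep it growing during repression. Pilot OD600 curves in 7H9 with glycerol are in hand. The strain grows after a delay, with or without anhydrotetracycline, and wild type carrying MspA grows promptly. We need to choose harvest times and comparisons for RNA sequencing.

A gene list drawn from the pilot conditions could attribute metal stress and delayed growth to ESX-5 loss itself. The zinc and the copper in 7H9 can each inhibit this kind of strain, even unrepressed. Wild type with MspA is spared, so using it as the reference will not cancel the effect.

We will therefore establish rescue before harvesting.

1. We will assemble the base without copper, zinc, iron, albumin or Tween, using 0.5% glycerol and 0.01% tyloxapol. If biomass is inadequate, all cultures will receive 40 mg/L ferric ammonium citrate, since iron is tolerated.
2. We will repeat the curves, including single-metal add-backs, because this sensitivity is known from only one strain.
3. We will proceed only if the repressed MspA strain matches unrepressed controls, the repressed empty-vector strain stays inhibited, and nothing grows without glycerol. EccD5 must remain depleted and the lipid PDIM present.

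Harvest times will come from the new, probably slower, curves. The primary contrast will be repressed versus unrepressed MspA cultures at matched exponential-phase density in the same medium.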